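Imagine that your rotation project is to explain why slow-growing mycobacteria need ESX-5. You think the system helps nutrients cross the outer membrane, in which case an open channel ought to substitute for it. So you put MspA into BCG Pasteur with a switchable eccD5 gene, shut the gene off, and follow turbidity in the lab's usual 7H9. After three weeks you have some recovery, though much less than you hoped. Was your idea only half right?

A rescue curve reflects both the benefit of a porin and any harm that comes with it. Here the harm can come from two ordinary ingredients, copper and zinc, each present at a few micromolar. Either is enough to slow a conditional ESX-5 strain making MspA. Perhaps the channel admits more than those cells can detoxify, although that is unproven.

Some of you will propose dropping the copper. You would still have the zinc. Others will point out that wild type grows happily with MspA. It does, and that is how you get fooled, because the conditional strain can suffer even with its gene switched on.

So weigh out the medium yourself and omit both metals. Iron is tolerated, and you can supply it if growth is poor. Then run porin and vector strains, repressed and unrepressed, all in that medium. Does the repressed porin culture now keep pace with the unrepressed ones while the repressed vector culture stalls? Finally, return the metals one at a time, since we are extrapolating to BCG from a single tuberculosis strain.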